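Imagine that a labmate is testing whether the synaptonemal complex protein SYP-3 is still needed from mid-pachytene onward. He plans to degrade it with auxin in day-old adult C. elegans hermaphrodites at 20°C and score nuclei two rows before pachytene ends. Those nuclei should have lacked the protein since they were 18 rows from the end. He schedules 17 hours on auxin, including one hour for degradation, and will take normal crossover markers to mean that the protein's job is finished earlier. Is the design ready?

He has budgeted the usual hour per row, which gives about a third too little travel time in this region. Nuclei leave the transition zone at about 1.2 rows per hour but manage only 0.8 from mid-pachytene and 0.57 in late pachytene. His scored nuclei would keep SYP-3 until roughly 13 rows from the end, so normal markers could conceal a requirement between rows 18 and 13.

Whether those rates hold during depletion is unknown, so he should check on auxin if he has Dendra2::H2B available. That means photoconverting rows 19–21 from pachytene's end at 405 nm in five or more gonads and recounting from that end 10 hours later. An advance of about eight rows supports the rates. Otherwise, he should use his own and measure late pachytene too.

The schedule to try first uses 0.68 rows per hour for the whole stretch. Sixteen rows then take about 24 hours, or 25 with degradation. Without Dendra2, he should run 19, 25 and 31 hours and adopt the shortest exposure that produces the full effect.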